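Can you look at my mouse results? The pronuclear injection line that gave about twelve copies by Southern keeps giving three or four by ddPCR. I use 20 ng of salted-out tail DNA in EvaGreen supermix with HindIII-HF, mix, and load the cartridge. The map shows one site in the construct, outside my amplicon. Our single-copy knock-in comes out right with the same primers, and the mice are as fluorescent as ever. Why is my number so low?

Most likely the array isn't fully cut before droplet generation, because HindIII-HF may barely cut in EvaGreen supermix at room temperature. Pronuclear transgenes usually integrate in tandem, and linked copies share a droplet and count as one. Carried-over salt may slow the digest further, and the single-copy control reads correctly either way.

Digest 500 ng with 10 to 20 units of HindIII-HF in its own buffer for an hour at 37°C, check some on a gel for a smear beside uncut DNA, dilute, and load 10 ng. Run undigested DNA and your usual setup alongside. A rise toward twelve confirms it. To keep digesting in the mix, try 15 minutes at 37°C before making droplets, and adopt that if it matches the separate digest and blanks stay clean.

If nothing changes, clean up the DNA and try another enzyme that cuts the construct but neither amplicon, in case the map is wrong. If both give four, test DNA from the original Southern animal. The blot may have overestimated, or copies were lost during breeding, which unchanged fluorescence doesn't exclude.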